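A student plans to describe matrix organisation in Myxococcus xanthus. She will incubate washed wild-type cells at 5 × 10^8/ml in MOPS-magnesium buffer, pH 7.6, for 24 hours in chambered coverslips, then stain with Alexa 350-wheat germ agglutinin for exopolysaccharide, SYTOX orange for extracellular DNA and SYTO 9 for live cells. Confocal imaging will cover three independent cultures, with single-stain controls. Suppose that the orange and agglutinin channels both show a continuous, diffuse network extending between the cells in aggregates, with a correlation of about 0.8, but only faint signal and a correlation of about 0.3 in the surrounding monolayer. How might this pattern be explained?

A day in MOPS-magnesium buffer starves these cells, and some will lyse as they aggregate. That supplies extracellular DNA, but it also leaves damaged cells whose chromosomes take up SYTOX orange. Could those account for the signal? They would have to fill the spaces between cells densely enough to blur into a network. In confocal sections, retained chromosomes should look like bright rods or spots, so they may contribute some signal but are a poor explanation for continuous intercellular strands. Similarly, the agglutinin can bind exposed peptidoglycan, but that should mainly outline cell remnants.

The labels could also report on each other. SYTO 9 stains nucleic acids generally, including those outside cells, and its emission tail can enter the orange channel. However, the correlation of interest is between Alexa 350 and SYTOX orange, which are spectrally well separated, and her single-stain controls will reveal bleed-through. Nonspecific dye adsorption to glass would produce a sheet at the coverslip, including beneath the monolayer, which does not fit the pattern.

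The last concern is that the two coefficients are not directly comparable. Faint signals are dominated by noise, which lowers correlation, while shared exclusion from cell bodies raises it in aggregates. This could explain much of the gap between 0.8 and 0.3, but it cannot create a bright network in both channels.

The likeliest explanation is that aggregates build an exopolysaccharide-rich matrix in which extracellular DNA, probably released largely by lysis, is retained along the same network. The monolayer has accumulated little of either polymer. Magnesium may help them associate, although overlap at optical resolution does not establish direct binding. She can describe them as colocalised in the aggregate matrix, and loss of the diffuse orange signal after DNase I treatment would confirm its identity.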